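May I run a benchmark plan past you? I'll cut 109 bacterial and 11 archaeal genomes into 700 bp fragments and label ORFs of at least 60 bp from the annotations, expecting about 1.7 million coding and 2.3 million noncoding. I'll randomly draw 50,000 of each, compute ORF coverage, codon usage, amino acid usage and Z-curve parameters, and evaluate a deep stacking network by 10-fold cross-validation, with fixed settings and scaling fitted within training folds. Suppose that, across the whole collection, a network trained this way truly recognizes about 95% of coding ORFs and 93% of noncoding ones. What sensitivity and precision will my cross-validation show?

Taking the steps in order, cutting the genomes truncates genes, and labelling from annotations introduces some mistakes, especially among short ORFs. Both affect how hard the task is, but they are already included in the true rates you've supposed. Scaling within training folds passes nothing to the test data.

The random draw could in principle give you unusually easy or hard examples. With 50,000 per class, however, the standard error on each recognition rate is roughly 0.1 percentage point. Using only about 2.5% of the collection doesn't matter, because precision of estimation depends on the number drawn. Variation in training may add a little, but a shift of whole points is unlikely.

Splitting into folds can put overlapping ORFs or homologues on both sides. Sparse sampling makes direct overlaps uncommon, and your features are compositional summaries, so I'd expect little inflation relative to this same collection. Performance on unseen genomes is a separate question that would need whole genomes held out.

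Balancing the classes does have a side effect. It leaves sensitivity and specificity alone, but raises the coding share from 42.5% to 50%, and precision depends on that share. In your sample, you'd expect about 47,500 true positives, 2,500 missed coding ORFs and 3,500 false positives.

Your cross-validation should therefore show about 95% sensitivity and about 93% precision, from 47,500 divided by 51,000, each within a few tenths of a point. Label that as precision on a balanced set. At the collection's natural proportions, the same classifier would give about 1.615 million true positives and 161,000 false positives, or about 91% precision.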